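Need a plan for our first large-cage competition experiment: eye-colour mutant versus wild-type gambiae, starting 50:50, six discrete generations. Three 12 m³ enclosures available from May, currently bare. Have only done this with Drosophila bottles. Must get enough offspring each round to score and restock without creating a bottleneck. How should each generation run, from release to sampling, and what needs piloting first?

Run each enclosure as an independent replicate, founded with about 600 age-matched pupae, balanced by genotype and sex. Provide damp shelters, sugar, a dark floor marker and simulated dusk, at 27 °C and 75% humidity.

Allow five nights for mating, blood-feed twice, then set several egg dishes near the shelters two days later. If floors are reflective, aim a dim lamp at the dishes all night, or females often lay on the floor. Clear the adults, pool each cage's hatch and rear 1,000 random larvae at standard density. Score 600 random pupae across all pupation days and restock with those, regardless of phenotype. Keep spares as backup.

Pilot one full cycle per strain, checking insemination, feeding and especially egg recovery. Count floor eggs too, since eye mutants may find lit dishes less readily. Aim for at least 100 laying females, estimated by tubing a sample individually.

Confirm inheritance first. Eye-colour mutations are often X-linked recessives, so score sexes separately, with males then giving allele frequency directly.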